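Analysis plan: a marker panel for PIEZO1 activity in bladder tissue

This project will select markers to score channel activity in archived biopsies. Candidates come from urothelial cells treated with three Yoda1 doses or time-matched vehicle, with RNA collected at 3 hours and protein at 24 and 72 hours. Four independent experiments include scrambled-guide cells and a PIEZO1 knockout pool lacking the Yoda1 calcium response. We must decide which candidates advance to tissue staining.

Advance a candidate only when its own response is shown to require PIEZO1. Ranking by Yoda1 response alone could yield a panel that reflects other actions of the compound. Although deletion often abolishes effects as late as four days, an absent calcium signal does not guarantee this, and attenuated early transcripts can accompany partly persistent protein changes. Published findings are inconsistent, so dependence must be checked in this line.

We will first review genotyping, baselines, ATP and EGF responses, and calcium loss at each passage through the top dose.

For each marker, dose and time, we will estimate R = log(treated/vehicle in knockout) / log(treated/vehicle in control), where zero denotes full dependence and one denotes none. We will report confidence intervals and genotype-by-treatment tests blocked by experiment.

Selection requires a strong control response, low R and siRNA confirmation. A protein cannot qualify through its transcript. Residual responses will be labeled unresolved until validated null clones distinguish off-target action from remaining functional cells. Selected markers will also be tested under stretch, since agonist results may not transfer.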